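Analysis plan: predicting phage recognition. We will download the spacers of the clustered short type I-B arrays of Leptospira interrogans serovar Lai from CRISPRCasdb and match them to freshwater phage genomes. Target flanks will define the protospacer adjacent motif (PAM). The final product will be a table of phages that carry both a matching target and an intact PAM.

A hasty table could omit recognized phages and misjudge PAMs, because these annotations attach about eight repeat bases to every spacer. Full-length matching can then reject real targets, and displaced flanks can miss the motif. We will first orient the distinct spacers alike and stack them by each end. Any terminal block that nearly all share will return to the adjoining repeat, and the outermost repeat left short will be extended equally. Although its advantage over uncorrected searching is unmeasured, this restores complete repeats. We will score phages using only the revised spacers and their target flanks.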